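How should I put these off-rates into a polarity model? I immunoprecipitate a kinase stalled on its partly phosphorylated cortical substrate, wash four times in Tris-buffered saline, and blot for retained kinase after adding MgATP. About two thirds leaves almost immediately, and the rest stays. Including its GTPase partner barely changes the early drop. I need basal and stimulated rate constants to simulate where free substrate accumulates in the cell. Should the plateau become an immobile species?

Your four washes contained no nucleotide, although this kinase had already been transferring phosphate. They may have removed its ADP, letting ATP skip the slow exchange that the GTPase could control. The drop would then represent empty kinase and the plateau ADP-bound kinase. Your simulation would inherit too much basal release and too little regulation.

Remeasure before modelling. Split the beads in buffer containing 10 mM MgCl₂ and give half 10 µM ADP, extending the incubation until ATP-only release stops decreasing. Without washing again, add buffer, 100 µM ATP, activated GTPase, or both. Match the ADP:ATP ratio across loaded reactions and titrate it, because the nucleotides compete.

Normalize kinase to substrate and time zero, then fit F(t) = P + (1 − P)exp(−kt), with rate constant k and resistant fraction P. If loading shrinks the drop and the GTPase restores release, use the loaded curves and omit the immobile species. Treat the rates as provisional, since they depend on assay conditions and you have not measured ADP occupancy in cells.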